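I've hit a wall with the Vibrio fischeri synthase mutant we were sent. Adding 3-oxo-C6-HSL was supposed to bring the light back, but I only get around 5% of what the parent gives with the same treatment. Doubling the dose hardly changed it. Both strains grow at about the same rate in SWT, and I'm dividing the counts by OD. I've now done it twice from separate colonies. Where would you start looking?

I'd start with how the mutant was made. In V. fischeri, luxI is the first gene of the luxICDABEG operon, so an insertion or awkward deletion can reduce expression of the light-producing genes downstream. That polar effect would explain normal growth with a low ceiling that extra signal cannot lift.

Ask the sender for the exact genotype and parent, then work through these possibilities:

- To test polarity, compare luxC or luxA transcripts in both induced strains, or introduce a plasmid with the lux promoter driving GFP. Normal GFP induction with little light puts the fault downstream of signal sensing. The fix is a nonpolar luxI allele, as supplying luxI on a plasmid won't help.
- The strain may lack ainS instead of, or as well as, luxI. Its product, C8-HSL, helps raise LuxR levels through LitR. Try about 100 nM alongside 1 µM 3-oxo-C6-HSL, with each alone for comparison. Avoid a large excess of C8-HSL, which competes for LuxR.
- If GFP induction is also weak and C8-HSL doesn't help, suspect damage to luxR or the lux promoter and sequence that region.

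The C8-HSL test takes only a day, so run it while you sequence across luxR, luxI and the start of luxC. If the construct is at fault, request or build an in-frame deletion in your own parent strain.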